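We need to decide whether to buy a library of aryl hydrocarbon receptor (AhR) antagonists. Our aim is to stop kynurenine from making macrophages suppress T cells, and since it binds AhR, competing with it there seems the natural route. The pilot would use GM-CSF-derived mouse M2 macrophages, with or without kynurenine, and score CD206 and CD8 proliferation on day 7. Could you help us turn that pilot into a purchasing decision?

As designed, the pilot could mislead you about both the assay and the target. Kynurenine produces little change in these cells by day 7, leaving antagonists almost nothing to reverse. CD206 and suppression rise by days 9–10, but that response needs kynurenine metabolism. Inhibiting kynurenine 3-monooxygenase (KMO) blunts it, and deleting kynureninase abolishes it. Binding to AhR is therefore insufficient grounds for choosing your library.

Set up vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without the KMO inhibitor UPF648. Read one set on day 7 and another on day 10, measuring CD206, viability and suppression at five T cells per macrophage. Assay the medium to verify that UPF648 reduces quinolinate in the kynurenine wells.

Expect kynurenine's late effect to shrink while added quinolinate remains active. That pattern confirms a requirement for conversion, without identifying the receptor involved afterward.

Hold the order for now. If your pilot shows that pattern, build the screen around day 10 and put inhibitors of the converting enzymes first.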